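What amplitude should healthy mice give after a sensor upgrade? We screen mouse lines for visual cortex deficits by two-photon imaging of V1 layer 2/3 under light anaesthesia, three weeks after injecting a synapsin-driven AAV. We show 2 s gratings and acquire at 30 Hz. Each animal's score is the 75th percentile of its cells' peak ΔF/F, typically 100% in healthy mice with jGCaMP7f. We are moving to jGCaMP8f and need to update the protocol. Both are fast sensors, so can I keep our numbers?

No. Expect healthy mice to score about 40%. Under your conditions, jGCaMP8f gives roughly 0.4 times the peak of jGCaMP7f, while jGCaMP8m gives 0.85 times and jGCaMP8s 1.9 times. Keeping your norm, or trimming it slightly, would make healthy mice look impaired.

All three newer sensors give larger single-spike responses, but gratings evoke spike trains. Faster decay and a more linear response probably reduce build-up during a train, and brief peaks fall between frames 33 ms apart. How much each effect contributes is unsettled, so faster scanning may not close the gap.

1. Match the analysis behind the ratios. Subtract 0.7 times the neuropil signal and calculate (F − F0)/F0, averaging F0 over the 0.7 s before the stimulus. Take each cell's peak during its preferred grating. Use five trials and consistent cell inclusion rules.
2. Multiply your benchmark by the ratio of new to old indicator: 100% × 0.4 = 40%.
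3. Identify responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase. Drop any inherited ΔF/F floor, which would discard good jGCaMP8f cells. To measure decay, also require a trial-averaged peak more than four standard deviations above baseline.
4. Set normal limits from per-animal scores of healthy jGCaMP8f controls. The ratios rest on limited data and give only an approximate centre, with no between-animal spread.
5. Check for missed peaks by imaging a narrower field at about 120 Hz, keeping every fourth frame and comparing amplitudes. Treat blank periods identically, since noise also inflates maxima.

If you report responsive fractions, give those indicator-specific norms too, because jGCaMP8s and jGCaMP8m reveal more responsive cells than either fast sensor. Remeasure the ratios if you change frame rate, stimulus, cell type or expression method, use awake mice, or adopt a time-averaged score.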